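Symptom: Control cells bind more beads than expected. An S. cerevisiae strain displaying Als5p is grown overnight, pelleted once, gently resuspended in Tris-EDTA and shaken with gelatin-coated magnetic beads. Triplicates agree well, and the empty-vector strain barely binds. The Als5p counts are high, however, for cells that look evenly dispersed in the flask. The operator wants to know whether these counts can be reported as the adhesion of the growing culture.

Likely cause: Harvesting has activated the cells. Force is thought to cluster Als5p into high-avidity patches, and one spin with gentle resuspension can nearly double initial binding without any vortexing. Replicates agree because they all received the same handling.

Remedy: Regrow the strain in synthetic medium buffered with 50 mM MES at pH 5.5, and assay it in that medium. Read density on an aliquot that you discard. Swirl lightly, pipette 1 mL slowly into each tube, and add one bead per ten cells. Shake at 170 rpm for a fixed time of at most ten minutes, since longer shaking also activates cells. Count bound cells as usual.

Confirmation: The size of the effect is known for only one strain and spin setting, so compare untouched cells with cells spun and resuspended in their own medium. Use triplicates from at least two cultures, and report the untouched value.

If Tris-EDTA is essential: Rehearse the transfer with the culture's own medium, and accept it only if binding matches that of never-centrifuged cells. Slower spins and rest periods are unproven remedies.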